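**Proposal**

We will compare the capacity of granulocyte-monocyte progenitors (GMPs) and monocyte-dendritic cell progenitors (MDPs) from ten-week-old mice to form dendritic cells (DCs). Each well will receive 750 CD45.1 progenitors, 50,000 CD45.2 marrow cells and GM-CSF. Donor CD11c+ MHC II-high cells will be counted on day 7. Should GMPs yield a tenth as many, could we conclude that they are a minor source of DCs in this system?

**Review**

The obvious objection, that the supporting marrow will contribute its own DCs, is answered by the CD45 marking.

My concern is that total capacity will be inferred from one moment, chosen to suit one of the competitors. Until a slow process gets going, it looks just like a feeble one. Biochemists see this with enzymes that burst bacteria: some mutants seem inert in a run timed for the normal enzyme, yet kill about as well when given hours.

Day 7 suits the MDPs and catches the GMPs during their lag. A tenfold gap would therefore establish only that GMPs supply fewer DCs in the first week, and calling them a minor source would overlook most of their output.

MDP-derived DCs peak by about day 7, but GMP-derived DCs peak after the second week, probably because of the intermediate stages they traverse. Moving the count to day 9 would not help enough. Please budget for three weeks, renewing half the GM-CSF medium every three to four days, with replicate wells for days 7, 14, 17 and 21. Verify that the late GMP-derived DCs are mainly CD32b-positive. Compare absolute donor DC numbers across the whole series, since percentages can climb while numbers fall.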